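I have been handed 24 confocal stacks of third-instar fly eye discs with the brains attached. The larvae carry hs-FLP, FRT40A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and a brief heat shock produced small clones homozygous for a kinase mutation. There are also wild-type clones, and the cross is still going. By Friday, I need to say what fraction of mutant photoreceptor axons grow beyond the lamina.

The detail that matters is GMR-Gal4 driving membrane GFP in a larva. Bolwig's nerve, the larval optic nerve, should be green despite Tub-Gal80, and it normally runs past the lamina. Counting everything green would give me one false deep projection per hemisphere, which is a lot with clones this small.

I will first dissect unshocked larvae of the full genotype. I expect one bundle through the optic stalk and no labeled retinal growth cones. The evidence for this labeling is limited and its cause untested, so I want to see it in our stocks.

In each stack, I will then find the bundle that crosses the disc without any cell bodies there, follow it to the larval optic neuropil and exclude it. Other axons count only if I can trace them to green cell bodies in the disc, so a clone-free sample must score zero.

The wild-type clones get identical treatment. Since R8 normally passes the lamina too, I will need Senseless staining before calling any remaining deep axon mistargeted.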